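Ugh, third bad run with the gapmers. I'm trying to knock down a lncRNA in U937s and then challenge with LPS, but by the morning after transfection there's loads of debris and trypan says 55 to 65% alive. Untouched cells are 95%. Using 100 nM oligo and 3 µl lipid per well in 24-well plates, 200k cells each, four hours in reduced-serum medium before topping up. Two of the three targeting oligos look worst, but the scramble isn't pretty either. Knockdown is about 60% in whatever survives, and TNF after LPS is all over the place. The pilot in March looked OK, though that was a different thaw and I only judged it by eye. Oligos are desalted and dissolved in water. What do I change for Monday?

Cut the lipid to 1 µl and the oligo to about 25 nM, and keep serum present. The sick scramble wells point to delivery toxicity, and 3 µl for four hours in reduced serum is harsh on U937s. Dying cells alter LPS responses, which probably explains the erratic TNF.

I'd make Monday a small optimisation plate.

1. Fix delivery first. Try 0.5, 1 and 1.5 µl lipid with 10, 25 and 50 nM oligo, using the scramble and your best tolerated gapmer. Form complexes in serum-free medium, then add them to cells in complete medium without antibiotics.
2. Include untouched cells, reduced serum alone, and lipid alone at 1 and 3 µl. These show which part of the old procedure hurts, although free lipid can be harsher than complexes.
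3. Test the two worst gapmers at 25 nM. They may have sequence-dependent toxicity on top. If they still kill when the third gives equal knockdown in healthy cells, replace them. If death tracks knockdown across all three, the lncRNA may matter for survival.
4. Check the cells, since this is a different thaw. Split them beforehand so they are at roughly 0.5 million per ml on Monday, and test for mycoplasma.

Desalted oligos in water are usually fine, so I wouldn't reorder yet. Count total live cells as well as percentage viability at 24 and 48 hours, because trypan misses cells that have already disintegrated. Aim for at least 85% viability with knockdown of 60% or better.

Set up a few wells without lipid too, using 1, 2.5 and 5 µM gapmer in complete medium for 72 hours. Free uptake often works with phosphorothioate LNA gapmers and would be my fallback, followed by nucleofection.

Once the cells are healthy, wash and replate equal live numbers, rest them for a few hours, and collect TNF 4 to 6 hours after LPS. Keep no-LPS wells for each oligo to catch activation by the transfection itself.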